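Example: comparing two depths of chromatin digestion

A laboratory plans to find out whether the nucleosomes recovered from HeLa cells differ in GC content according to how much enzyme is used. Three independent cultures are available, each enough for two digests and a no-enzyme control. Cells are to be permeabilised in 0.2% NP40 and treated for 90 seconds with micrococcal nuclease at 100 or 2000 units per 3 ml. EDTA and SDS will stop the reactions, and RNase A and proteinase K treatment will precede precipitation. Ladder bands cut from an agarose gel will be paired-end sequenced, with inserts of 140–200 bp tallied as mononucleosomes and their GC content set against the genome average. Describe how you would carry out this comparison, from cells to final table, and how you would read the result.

The natural expectation is that the doses will recover different nucleosomes. Micrococcal nuclease prefers to cut at A and T, so light digestion tends to release particles with accessible, AT-rich linkers, while heavy digestion destroys AT-rich particles and leaves a more GC-rich set.

Split each culture into three equal portions, permeabilise, and digest with 0, 100 or 2000 units for 90 seconds in calcium-containing buffer at one temperature. Stop with EDTA and SDS, treat with RNase A and proteinase K, and precipitate. On the gel, the controls should remain intact, the low dose should give a long ladder, and the high dose should give mostly mononucleosomes. Excise the bands consistently, prepare all six libraries together with minimal PCR, and retain mapped inserts of 140–200 bp.

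Could the light digest leave histone-free DNA of that size and so create a false difference? Such DNA would have to be abundant and escape internal cutting. However, most of the genome is wrapped in nucleosomes, linkers are usually far shorter than 140 bp, and exposed DNA is cut much faster than wrapped DNA. Surviving free fragments would form a faint smear beneath the distinct nucleosomal band. As a rough illustration, even 5% contamination by DNA differing by ten percentage points in GC would shift the mean by only half a point. That could not explain a difference of several points.

The final table should give culture, dose, fragment count, median length, mean GC and departure from the genome average of about 41%. Calculate the high-minus-low difference within each culture, and report its mean and confidence interval using the three cultures as replicates.

A consistent shift of a few points, most likely towards higher GC at 2000 units, means that digestion depth changes which nucleosomes are recovered.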